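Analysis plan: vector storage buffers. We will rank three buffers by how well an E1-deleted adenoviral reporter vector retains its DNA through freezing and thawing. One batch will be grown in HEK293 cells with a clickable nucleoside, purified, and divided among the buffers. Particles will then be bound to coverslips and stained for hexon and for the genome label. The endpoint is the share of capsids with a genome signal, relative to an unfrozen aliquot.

The ranking requires genomes that were labeled before freezing. The customary ethynyl analog, EdC, does not usefully label adenoviral DNA in HEK293 cells, so capsids would probably look empty in every buffer. We will therefore supply 50 µM 5-vinyl-2′-deoxyuridine (VdU) from 4 hours after infection until harvest. Fixed particles will receive fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C, because this intercalating probe detects VdU where conventional tetrazines fail. We will first confirm incorporation in our producer cells, then measure the starting labeled fraction against identically stained unlabeled particles.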